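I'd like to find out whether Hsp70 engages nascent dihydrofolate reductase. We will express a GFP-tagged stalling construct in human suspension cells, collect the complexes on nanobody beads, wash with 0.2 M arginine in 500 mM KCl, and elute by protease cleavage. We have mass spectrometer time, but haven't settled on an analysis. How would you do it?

Your question concerns one component, but your beads deliver an entire assembly. When a signal spans adjoining places, the interesting place tends to get all the credit. Microscopists see this when a focus much deeper than a membrane makes internal receptors count as surface ones.

For you, the adjoining place is the ribosome, and total Hsp70 could suggest engagement where the purified chain has none. There is also a twist peculiar to this preparation: the wash can pull off the 40S, probably turning exposed eL24 into an Hsp70 substrate. A residue of around 0.2 copies is therefore no safe minimum for chain binding.

I would divide each protein's iBAQ intensity by the large-subunit mean, checking that the chain is near one and whether small-subunit proteins are depleted. Repeat across unfolded and folded chain lengths. Then map crosslinks, using links between the chain and uL29 at the tunnel exit as your positive control. Claim engagement if Hsp70 varies with length and links directly to the chain.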